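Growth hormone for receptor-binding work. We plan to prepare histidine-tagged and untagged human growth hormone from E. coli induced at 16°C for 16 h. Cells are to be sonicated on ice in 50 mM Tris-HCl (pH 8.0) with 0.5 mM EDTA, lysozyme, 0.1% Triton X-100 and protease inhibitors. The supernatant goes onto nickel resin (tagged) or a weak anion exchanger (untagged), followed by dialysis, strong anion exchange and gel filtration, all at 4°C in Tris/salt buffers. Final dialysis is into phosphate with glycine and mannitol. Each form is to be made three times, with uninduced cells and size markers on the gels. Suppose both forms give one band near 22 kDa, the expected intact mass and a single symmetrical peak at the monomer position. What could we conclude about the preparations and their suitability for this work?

We could conclude that the procedure reproducibly gives pure, full-length, monomeric hormone in both forms, very probably folded and suitable to take into the receptor-binding work.

The single band, absent from uninduced cells, shows purity to the limit of the stain. The intact mass confirms identity and excludes clipping, with the tagged form heavier by the mass of its tag. The symmetrical gel filtration peak shows a uniform species with no appreciable dimer or aggregate.

Could extraction have left the protein soluble but unfolded? That would take conditions harsh enough to disrupt a stable four-helix bundle, and these are mild. Triton X-100 is non-ionic, does not ordinarily denature soluble proteins at 0.1%, and is largely removed over the columns. Sonication damages protein mainly through heating and foaming, which short bursts on ice keep small. Everything afterwards is cold and in ordinary buffers, with no denaturant or refolding step. Unfolded hormone would also be expanded and sticky, so it would tend to elute early, trail or aggregate. A symmetrical peak at the monomer position in all three preparations of each form argues against any substantial amount of it.

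Both forms can therefore go forward without changes to the purification. We will determine concentrations by absorbance at 280 nm, store single-use aliquots and run the two side by side in the binding experiments, which will supply the affinities and show any effect of the tag.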